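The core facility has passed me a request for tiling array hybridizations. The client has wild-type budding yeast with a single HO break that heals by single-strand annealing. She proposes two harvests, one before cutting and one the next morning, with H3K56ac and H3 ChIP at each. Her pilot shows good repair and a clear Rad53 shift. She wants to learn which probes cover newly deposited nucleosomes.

Normally I would subtract the starting log ratio of H3K56ac to H3 from the final one and call peaks, but that assumes the mark stays put. Here sirtuins apparently erase it almost as it is laid down, and her Rad53 shift is no assurance otherwise. An empty map would tell us little about deposition.

I'll ask her to grow matched cultures, one untreated and one with the sirtuin inhibitor nicotinamide at 25 mM, added ahead of reassembly and maintained. The overnight harvest must become a tight series spanning product formation, because enrichment fades under inhibition too. She should follow cutting, repair and Rad53 in both.

For every probe I'll compute (H3K56ac IP/input)/(H3 IP/input) from shared chromatin and reference it to the uncut sample. Probes on an intact chromosome will get their own plot to reveal general drug effects. I'm looking for a passing, local gain that requires nicotinamide.

Since this behavior has little testing across strains, we'll locate the peak by qPCR about 0.6 kb from the cut before spending arrays.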